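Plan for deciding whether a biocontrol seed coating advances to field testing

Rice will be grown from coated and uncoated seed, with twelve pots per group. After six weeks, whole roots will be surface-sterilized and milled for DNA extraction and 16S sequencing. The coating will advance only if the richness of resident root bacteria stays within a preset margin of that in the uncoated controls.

Milling whole roots puts rice organelle rRNA genes into the PCR, where bacterial primers will amplify them. If few bacterial reads remain, both groups could look equally sparse and a disruptive coating could pass.

We will first sequence three extracts and a blank using V5–V7 primers 799F/1193R and gel excision of the bacterial band. This suffices for some tissues and leaves others overwhelmingly host. If rice reads remain high, the first PCR will include blocking oligos for each organelle detected, identical to rice, dissimilar to bacteria and terminated with a 3′ C3 spacer. We will tune their concentration and the annealing temperature.

Blockers enrich bacterial reads in rice roots, but outcomes are not uniform across laboratories. We will require a gain over unblocked aliquots, without consistent taxon loss at equal bacterial depth.

All pots will share one protocol and receive at least D/f reads, with D the bacterial depth at the rarefaction plateau and f the lowest bacterial fraction. We will advance the coating only if richness meets the margin at depth D.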